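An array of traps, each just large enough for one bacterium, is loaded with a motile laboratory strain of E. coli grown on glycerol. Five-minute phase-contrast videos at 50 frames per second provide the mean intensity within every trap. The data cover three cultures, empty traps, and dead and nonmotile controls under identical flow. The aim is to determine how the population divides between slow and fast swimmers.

The usual analysis fits two Gaussians to whole-video scores and reads their weights as cell types. Its flaw is assuming that each cell keeps one behavior, when trapped swimmers can alternate between vigorous motion and long slow spells.

Suppose motion produces intensity variance L in the slow state and H in the fast state, with similar mean brightness. A cell that is slow for a fraction q of the video has total variance near qL + (1 − q)H. A capable swimmer with large q therefore scores low, and new cultures reproduce the mistake. Separating it from a cell that stays slow requires recovering q.

1. Resolve the spells by sliding a roughly 5-second window along each trace, giving M(t) = SD(window)/SD(empty trap).

2. Process the controls likewise to establish passive motion. Keep cells that resemble them, since filtering could remove about half the low mode.

3. Pool M with equal weight per cell. If it is bimodal, fit two Gaussians and place the threshold where their weighted densities meet. Otherwise, report the distribution itself.

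4. Inspect individual traces. Cells visiting both levels show that the modes are at least partly temporary states. If none do, whole-video scores suffice.

5. Measure each cell's slow-spell durations and q, its fraction of windows below threshold. Provisionally, q above 0.9 means persistently slow, below 0.1 means persistently fast, and anything else means switching.

6. Report these three fractions with the five-minute duration, noting how many persistently slow cells match nonmotile controls. Give mean q separately, because it measures time spent slow.

7. The bias has no well-established size, so compare against the whole-video estimate. Vary the window and cutoffs, and truncate the recordings. A slow fraction still falling with duration is an upper bound and calls for longer videos.

8. Resample cultures and cells for uncertainty, since overlapping windows are dependent.

These results describe confined motion. Swimming speeds require unconfined tracking.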